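A microbiologist would reasonably expect cultures to consume carbon-13-labelled hexadecane about as fast as the ordinary kind. From my reading, methane-producing communities can run weeks behind on it, and nobody knows why. Harvesting on the familiar date can miss capable degraders. More generally, a treatment can invalidate the timetable used to judge it.

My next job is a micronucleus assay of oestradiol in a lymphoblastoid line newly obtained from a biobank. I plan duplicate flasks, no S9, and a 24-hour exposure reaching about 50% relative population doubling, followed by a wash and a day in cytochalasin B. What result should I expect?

My treatment also changes the pace while my deadline stays fixed, so a postponed response could read as none. The treated flasks are my labelled cultures, and micronuclei are the signal that may come late. I suspect a flat result, which could wrongly suggest that this line is resistant.

The match is imperfect, because I cannot count on simply harvesting later. In TK6 cells, one day of oestradiol can miss micronuclei despite cytotoxicity and recovery, probably because arrested cells need longer to divide with it present. To check my line, I will add a 48-hour exposure with its own controls and toxicity measurements, wash, and allow about 23 hours in 4.5 µg/mL cytochalasin B. I will record a negative without S9 only if that arm, my 24-hour arm and an added 4-hour arm are all valid and negative.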